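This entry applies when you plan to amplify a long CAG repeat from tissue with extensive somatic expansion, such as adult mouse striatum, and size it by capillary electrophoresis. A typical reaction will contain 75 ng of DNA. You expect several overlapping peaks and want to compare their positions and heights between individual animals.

1. Decide the smallest difference you intend to report, since this sets the precision you need.
2. Run six to eight independent PCRs from one expanded extract at your normal input, sizing and fitting all alike. This step matters most. In R6/1 striatum, peaks stay regularly spaced but vary in height and position between reactions, which can pass for differences between animals. My own suspicion is that only a few templates amplify.
3. Record which peaks recur and their standard deviations, s, because your tissue and protocol could behave differently.
4. If peaks recur with scatter well below your chosen difference, use single PCRs with occasional spot checks, as more would add little.
5. Otherwise, try averaging separately run and fitted PCRs. Three to five per animal is a provisional minimum; use (s/d)² if larger, where d is the required standard error.
6. Match peaks and report mean positions and heights, standard deviations and detection counts, flagging inconsistent peaks so readers can judge them.
7. If replication is needed but impractical, report only measures pooled across animals.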